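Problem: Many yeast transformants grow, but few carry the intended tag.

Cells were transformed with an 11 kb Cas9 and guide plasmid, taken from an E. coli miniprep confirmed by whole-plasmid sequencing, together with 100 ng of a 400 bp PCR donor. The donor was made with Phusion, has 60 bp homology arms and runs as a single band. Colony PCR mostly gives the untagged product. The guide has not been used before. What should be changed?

The Cas9 plasmid entered the cells as a complete, sequenced circle. Poor editing can come from incomplete amplicon ends when yeast must build the plasmid from PCR pieces, especially those above 3–4 kb. A piece without its overlaps gets left out, and colonies grow without Cas9. Here there is no plasmid to assemble, and the only amplicon is short. Testing fragment ends or replacing Phusion is unnecessary, so follow the ordinary checks.

1. Confirm selection. Plate cells that went through the transformation without DNA. If they grow, replace the plates or check the strain before interpreting anything else.

2. Confirm the genotyping. Use primers outside the homology arms, run the parent strain alongside, and allow enough extension time for the tagged product.

3. Check the target. Make sure that the guide and its adjacent PAM match your actual strain, which may differ from the reference genome.

4. Test cutting. Transform equal amounts of the editing plasmid and a version without a guide, both without donor. An effective guide usually reduces colony numbers sharply. If the counts are similar, choose another guide near the insertion site. With an untried guide, this is the most informative step.

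5. Review the donor. Its arms should flank the intended insertion, close to the cut. The edit must disrupt the guide target or PAM so that Cas9 cannot cut the repaired locus.

6. Supply more donor. Raise the amount from 100 ng to 500–1000 ng, using the same polymerase to prepare it.

7. Repeat and score. Divide the number of correctly tagged colonies by the total screened, since growth reports only the marker. Sequence the edited locus in the clones you intend to keep.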